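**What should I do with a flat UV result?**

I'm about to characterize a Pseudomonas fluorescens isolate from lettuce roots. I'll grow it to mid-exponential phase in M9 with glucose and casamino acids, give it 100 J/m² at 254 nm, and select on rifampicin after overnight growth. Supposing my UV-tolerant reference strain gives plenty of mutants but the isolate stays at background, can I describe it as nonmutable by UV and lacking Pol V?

**Best answer**

Most people would repeat the same exposure, see the reference respond again, and believe the negative. But in growing P. fluorescens, 100 J/m² can completely hide mutagenesis that is obvious at 5 J/m². Tolerant strains still respond at the high dose, so your reference won't alert you. The heavy exposure may leave too few induced mutants alive to count.

Turn the dose down. Take at least three separately grown cultures and give portions 0, 5 and 100 J/m², treating controls with and without Pol V identically. Plate for survival straight away. After overnight regrowth, plate for viable counts and on LB with 100 μg/ml rifampicin, reading the latter at 72 hours. Work out resistant cells per viable cell, then divide by the unexposed value. If both doses are flat despite working controls, try others.

Pol V is a separate question. A strain with several rulAB operons can score negative at 100 J/m², and P. putida without Pol V responds at 5. Search the genome for the genes, and call your flat result inconclusive until the low-dose plates are counted.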